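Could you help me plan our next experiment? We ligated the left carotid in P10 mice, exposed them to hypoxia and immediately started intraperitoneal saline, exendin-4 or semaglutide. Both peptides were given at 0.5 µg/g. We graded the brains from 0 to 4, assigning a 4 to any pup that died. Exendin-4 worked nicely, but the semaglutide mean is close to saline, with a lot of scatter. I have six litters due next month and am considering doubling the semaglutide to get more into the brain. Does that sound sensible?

Please hold off on doubling it. Your present dose can make injured pups hypoglycaemic within half an hour and keep them so for at least a day, even though they tolerate the same amount of exendin-4. Low glucose worsens the lesion, and each death adds a 4 to your mean. I would proceed as follows, giving priority to the glucose readings and the dose reduction.

1. Reopen your records today. List deaths by arm and present survivor scores beside the overall scores, remembering that survivors are a selected group.
2. In the next injured pups, read blood glucose in all three arms before treatment and 30 minutes, 2 hours and 24 hours afterwards. Uninjured littermates could falsely reassure you.
3. If it falls, start oral glucose at 2 mg/g. Recheck, and give more if needed.
4. Find each peptide's dose separately. Cover about 0.1–0.5 µg/g for semaglutide, injecting only once because it acts for so long. A good first candidate is 0.25 µg/g with glucose. Require protection, normal glucose and no excess mortality.
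5. Test your delivery concern by assaying brain cAMP at 30 minutes. It is an indirect marker, but both peptides can raise it that quickly in healthy pups. Subcutaneous dosing slows semaglutide's action without preventing hypoglycaemia.
6. Compare saline, 0.5 µg/g and your reduced dose, each with and without glucose, adding litters as power requires. If the original dose protects only when supplemented, judged against saline plus glucose, that points to masking.
7. Log temperatures after reunion with the dam, so that you do not mistake cooling for direct protection.

The evidence is thin and confined to one strain treated immediately after injury, and nobody knows why the peptides differ. Step 6 matters because improving dose and glucose together cannot tell you which helped. If glucose never falls, look at exposure, timing and sample size.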